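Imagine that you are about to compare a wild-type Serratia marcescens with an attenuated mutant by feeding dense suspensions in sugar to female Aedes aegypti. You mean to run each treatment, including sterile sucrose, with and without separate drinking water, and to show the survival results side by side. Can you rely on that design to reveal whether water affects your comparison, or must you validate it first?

Yes, you can rely on it for that. We know that water prolongs life in this system, and that the extra time can be a few days with one strain and approach two weeks with another. Someone who offers only the suspension sees one gap and credits it entirely to the bacteria. You will see the gap under each condition, and the difference between those gaps tells you how much water matters. You do not even need to know why it helps.

Now, whether your mosquitoes became infected is a separate question, and you still check that. Between 24 and 48 hours, plate six guts from each group on agar that selects for your strain. Require four or more positives wherever you fed bacteria, and zero among controls. Read that as evidence of early infection only, because it cannot tell you that intake was equal or that infection lasted.

And which condition gives the true virulence? We have no grounds for crowning either. So go ahead with your design, plate the guts, and publish both comparisons.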